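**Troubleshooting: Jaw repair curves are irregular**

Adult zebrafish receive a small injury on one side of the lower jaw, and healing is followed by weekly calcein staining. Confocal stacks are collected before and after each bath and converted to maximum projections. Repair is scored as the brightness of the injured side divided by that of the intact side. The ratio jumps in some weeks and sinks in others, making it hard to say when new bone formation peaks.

Calcein images of an adult jaw contain labeled skin as well as labeled mineral. The dye enters the dead, keratinized caps of breeding tubercles, and a cluster can shed them within a day, staying dark for 7–14 days. Shedding on the intact side raises your ratio, while shedding on the injured side lowers it. Neither a ratio nor baseline subtraction cancels this.

**Remedy:** Return to the raw stacks, since projections merge the layers. In orthogonal views, identify the hollow cones at the surface and mask the epidermis individually for each stack. Then measure matched bone regions, avoiding overlying cones where possible. For each side, calculate F = (mean bone − mean background) / mean fluorescent reference, and subtract prestaining F before forming the ratio. If only projections survive, exclude all tubercle sites from all weeks, including their glow.

**Verification:** Corrected values should not follow cap fluorescence or spawning dates. The shedding schedule is based on sparse observations and may differ near wounds, so map tubercles in reflected light at future sessions and confirm repair histologically.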